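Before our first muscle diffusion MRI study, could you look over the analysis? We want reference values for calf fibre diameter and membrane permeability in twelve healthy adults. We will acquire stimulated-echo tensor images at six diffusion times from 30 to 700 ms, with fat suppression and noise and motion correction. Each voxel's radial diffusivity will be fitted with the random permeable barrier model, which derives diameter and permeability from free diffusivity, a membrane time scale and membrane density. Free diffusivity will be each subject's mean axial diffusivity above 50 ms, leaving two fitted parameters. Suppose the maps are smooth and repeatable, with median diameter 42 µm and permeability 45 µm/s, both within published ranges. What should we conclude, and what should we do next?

Those numbers look reassuring, but let me work out what could produce them wrongly. Fat, noise and motion are already addressed, and I have no particular reason to think those corrections fail. Smoothness and repeatability tell us about precision, which fixing a parameter improves whether or not its value is right. Published ranges may share the same constraint.

That brings me to the fixed value. The model needs the diffusivity water would have across the fibre if the membranes vanished, and you're supplying the diffusivity along it. Those match only if the cell interior is isotropic. From muscle anatomy, I know it is packed with aligned myofilaments, with reticulum and mitochondria between the myofibrils, which should obstruct sideways movement more.

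Would your data expose that? By 30 ms, water has moved roughly 10 µm, so hindrance from such fine structures has already averaged into a constant reduction. You never see the radial curve's starting point. The model must therefore blame the whole axial-to-radial gap on membranes. It would probably add membranes, shrinking the diameter, and make them leakier to match the long-time values. That error would repeat beautifully in every volunteer.

In the constraint's defence, long-time axial diffusivity is itself reduced by obstacles, so it could land near the right value. But that cancellation is unmeasured, and I think some bias is more likely than none, though I can't tell its size.

The existing data can show how much it matters. I'd refit muscle-averaged curves with free diffusivity stepped from about 70% to 110% of the axial value, following both estimates and the fit quality. If the estimates barely move, or the fits clearly favour the axial value, your choice is supported. If equally good fits give very different answers, you need oscillating-gradient measurements at a few milliseconds in several volunteers to anchor the radial starting point.

For now, report 42 µm and 45 µm/s as repeatable, model-dependent estimates, and run that refit before calling them reference values.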